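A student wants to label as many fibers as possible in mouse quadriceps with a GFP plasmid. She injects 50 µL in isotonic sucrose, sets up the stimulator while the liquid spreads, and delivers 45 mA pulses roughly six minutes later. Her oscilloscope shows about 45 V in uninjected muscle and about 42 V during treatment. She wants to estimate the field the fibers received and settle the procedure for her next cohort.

These voltages arise because the stimulator holds current I fixed and supplies whatever voltage the tissue's conductance G demands, so V = I/G. With unchanged electrode geometry, field scales roughly with voltage. Therefore,

E_pulse/E_baseline ≈ V_pulse/V_baseline = G_baseline/G_pulse.

Her ratio is 42/45, or about 0.9. Electrode interface effects make this approximate, but there is no sign of enhancement.

The reason is that G depends on time. Fresh sucrose displaces conductive fluid and can nearly halve G, almost doubling the field. Then, probably as ions enter and liquid disperses, the drop shrinks by about two fifths in one minute and vanishes by five, even with a large bolus. Conductance may also overshoot, although that is less certain.

The ratio is thus greatest straight after injection. She should ready the stimulator first, allowing about 90 V, then inject, center needle-mounted electrodes in the bolus and pulse at once. A minute spent on spreading can halve expression. She should log the delay, hold it constant, and confirm that I/V falls below baseline, checking timing, placement and leakage whenever it does not.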